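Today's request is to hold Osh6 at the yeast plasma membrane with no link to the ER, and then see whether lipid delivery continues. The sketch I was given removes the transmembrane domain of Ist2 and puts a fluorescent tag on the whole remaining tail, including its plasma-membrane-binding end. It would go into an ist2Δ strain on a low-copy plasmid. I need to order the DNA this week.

I should graft the Osh6-binding region, residues 704–761, onto a well-behaved plasma membrane resident, and keep the sketched tail only for comparison. Ist2's long linker seems to need both ends anchored. The tail alone can be very faint or punctate, so failed delivery might just mean missing protein. Grafts are untested, so I'll order several with different spacers. Since the evidence is narrow and differs among labs, I'll image everything beside full-length Ist2 and a plasma membrane marker, then verify Osh6 recruitment against a binding-site mutant before measuring lipids.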